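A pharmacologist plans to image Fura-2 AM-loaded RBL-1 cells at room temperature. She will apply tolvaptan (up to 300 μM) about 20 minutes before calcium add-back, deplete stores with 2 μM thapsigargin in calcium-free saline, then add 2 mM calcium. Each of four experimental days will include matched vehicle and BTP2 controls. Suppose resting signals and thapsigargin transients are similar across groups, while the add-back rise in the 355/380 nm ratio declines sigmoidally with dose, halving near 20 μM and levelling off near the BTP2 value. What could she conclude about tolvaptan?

My first question is whether 300 μM of a lipophilic drug could injure cells enough to mimic inhibition. Damaged membranes would leak Fura-2, disturb resting calcium and run down the stores, and would tend to admit more calcium at add-back. To explain this curve, injury would have to remove half the response at only 20 μM while sparing resting signals and thapsigargin transients even at fifteen times that dose. I find that unlikely.

Could the top doses distort the measurement instead? Appreciable drug fluorescence or absorbance should also alter the baseline or release transient, and neither changes. Limited solubility could flatten the curve, but a plateau near the BTP2 value is more simply explained by nearly complete suppression of the BTP2-sensitive entry.

I also wonder where the drug acts. Thapsigargin bypasses surface receptors, and the normal transients place the effect after store release. However, entry depends on STIM1–Orai1 coupling and membrane potential as well as on an open pore, so substantial depolarization could reduce it. That limits the mechanistic claim without undoing the observed inhibition.

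I would conclude that tolvaptan inhibits store-operated calcium entry in RBL-1 cells, with an apparent IC50 near 20 μM under these conditions and a maximal effect comparable to BTP2, without evident effect on store release. This is consistent with inhibition of the CRAC pathway, and recording the current under voltage clamp would establish whether it is independent of membrane potential.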